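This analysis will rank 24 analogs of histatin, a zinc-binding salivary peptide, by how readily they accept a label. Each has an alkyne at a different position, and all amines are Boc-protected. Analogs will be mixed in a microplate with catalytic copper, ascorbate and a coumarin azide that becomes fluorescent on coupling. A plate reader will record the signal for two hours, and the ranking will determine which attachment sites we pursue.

A dark well can reflect unavailable catalyst, because metal-binding peptides may sequester copper even after Boc protection. Ligand-free readings could therefore eliminate perfectly good attachment sites. The primary ranking will use wells containing 2,2′-bipyridine from the start, premixed 1:1 with copper at a provisional 0.2 equivalents per peptide. Because evidence for the benefit is limited and inconsistent across laboratories, each analog will also have a matched well without ligand. Before any site is accepted or rejected, LC-MS will be checked for remaining alkyne and for product at the summed reactant masses.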